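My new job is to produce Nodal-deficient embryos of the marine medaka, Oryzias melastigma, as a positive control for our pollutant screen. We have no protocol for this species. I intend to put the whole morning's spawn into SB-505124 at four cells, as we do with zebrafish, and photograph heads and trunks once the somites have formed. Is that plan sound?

The part I should change is the start time. In Japanese medaka, Nodal inhibitor given before the blastula stage can make embryos fall apart. That rests on slim evidence from one strain, with no known cause, so for my species it is only a risk. Still, I would be staking an entire spawn to save a few hours.

A positive control just needs recognizable defects, and blastula treatment produces those in Japanese medaka. I can expect the missing somites, damaged nervous system and cyclopia to carry across species more readily than a tolerated dose or schedule.

I'll therefore stage the eggs under the microscope and treat a small batch at blastula. I'll borrow 7.5 µM from Japanese medaka as a first guess and give siblings the same amount of solvent. When the controls reach late segmentation, I'll count both survivors and defects. Should the screen later require earlier exposure, I can try a few 4-cell embryos with their own solvent control. For now, the drug stays out until blastula.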